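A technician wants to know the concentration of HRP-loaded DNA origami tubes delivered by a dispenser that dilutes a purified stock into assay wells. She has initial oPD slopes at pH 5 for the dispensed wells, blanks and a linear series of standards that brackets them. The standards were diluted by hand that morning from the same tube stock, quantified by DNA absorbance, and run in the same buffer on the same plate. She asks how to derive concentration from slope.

A hasty answer might multiply her result by five to allow for sluggish tubes, and would overstate the concentration fivefold.

An activity adjustment matters when free conjugate is used to predict what loaded origami will do. Open tubes can give about a fifth of the free rate with oPD at pH 5, and less with TMB, whereas well-loaded closed cages can turn over almost ten times faster with ABTS at pH 7.5. Experience varies between labs without a tested explanation, so that conversion needs checking for each construct.

Her standards, however, come from the very stock being dispensed. Let n be the mean number of enzymes per tube, k the slope per unit concentration of bound enzyme, and C the tube concentration. Every blank-corrected slope is v = nkC. Both n and k are shared by samples and standards, so they cancel:

C(sample) = C(standard) × v(sample)/v(standard).

She should use the ordinary standard curve. She can subtract the blank, fit slope against standard concentration and read each dispensed well from that line, reporting the mean and spread without further correction.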